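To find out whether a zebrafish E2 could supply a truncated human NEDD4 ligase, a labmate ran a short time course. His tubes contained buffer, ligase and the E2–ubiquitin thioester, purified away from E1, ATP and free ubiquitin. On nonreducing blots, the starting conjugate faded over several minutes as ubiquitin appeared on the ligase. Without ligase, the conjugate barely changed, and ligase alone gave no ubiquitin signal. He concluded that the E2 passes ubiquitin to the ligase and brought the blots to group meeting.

The review agreed with him. Doubt about this sort of claim arises when E1, ATP, free ubiquitin, E2 and a HECT fragment share a tube, and the only evidence is a smear that vanishes without E2. The E2 might then be needed merely as a protein. There is limited evidence that truncated HUWE1 can respond that way to a variant incapable of carrying ubiquitin, which is why those mixtures call for a charging test and a dead E2.

His tubes, however, held just one source of ubiquitin, and it was already attached to the E2. With no E1 or ATP, nothing could activate more. Ubiquitin arriving on the ligase therefore came from the E2, and a cysteine-to-alanine mutant would add nothing because it could not form the starting material.

The time course can be analyzed in the normal way.

First, check that every sample was stopped in the same nonreducing sample buffer and that equal volumes were loaded. Reducing agent would destroy the conjugate being measured.

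Second, choose an unsaturated exposure, subtract local background and measure the E2–ubiquitin band at each time. Divide each value by the value at time zero to obtain the fraction remaining.

Third, do the same for the reaction without ligase and plot both curves. Thioesters hydrolyze spontaneously, so the extra loss is what can be attributed to the ligase.

Fourth, plot the ubiquitin signal at the position of the ligase against time. Its rise as the donor falls shows that ubiquitin reached the ligase and was not simply released into solution.

Finally, report the concentrations, temperature and construct boundaries, and show the ligase-only lane to establish that the antibody does not recognize the ligase itself.

His conclusion stands as drawn: this zebrafish E2 transfers ubiquitin to the NEDD4 fragment in vitro. He can go ahead and assemble the figure.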